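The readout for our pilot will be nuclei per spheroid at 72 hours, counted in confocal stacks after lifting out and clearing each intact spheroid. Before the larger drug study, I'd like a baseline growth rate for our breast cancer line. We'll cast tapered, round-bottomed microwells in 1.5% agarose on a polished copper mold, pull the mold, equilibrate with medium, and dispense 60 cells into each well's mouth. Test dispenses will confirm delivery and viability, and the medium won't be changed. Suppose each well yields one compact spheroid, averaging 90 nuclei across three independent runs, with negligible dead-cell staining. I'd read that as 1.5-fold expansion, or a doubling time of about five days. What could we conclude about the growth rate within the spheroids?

The arithmetic is correct, since a 1.5-fold increase over three days gives a doubling time of 3 × ln 2 / ln 1.5, or about 5.1 days. It assumes, however, that each spheroid began with all 60 cells and grew throughout.

The endpoint should be reliable, because a cleared spheroid of 90 cells is small enough to image completely. Its diameter, roughly 70 to 90 µm, makes a hypoxic core implausible, and so few cells consume little medium. Copper picked up from the mold should be diluted during equilibration, although slight growth inhibition is not excluded.

The starting number is less secure. Test dispenses establish how many live cells are delivered, but not how many join the spheroid. Tapered, nonadhesive walls encourage settling, yet cells can reach the bottom and still fail to adhere, or die during aggregation. Lifting out the spheroid leaves those cells behind. One compact spheroid with negligible dead-cell staining is therefore compatible with substantial early loss, and three runs could reproduce the same loss.

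This uncertainty is large relative to the apparent gain of 30 cells. If 45 cells founded the spheroid, the doubling time would be three days, and if 30 did, it would be about 1.9 days. Even with all 60 incorporated, a one-day lag during aggregation would give 3.4 days. Each history ends at 90 nuclei.

The result would thus show a yield of 1.5 spheroid nuclei per dispensed cell, but would not establish the growth rate within spheroids, which could be considerably faster. The baseline should instead come from sister spheroids lifted, cleared and counted identically just after compaction, at around 24 hours, with the net doubling time calculated between that count and the 72-hour count.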